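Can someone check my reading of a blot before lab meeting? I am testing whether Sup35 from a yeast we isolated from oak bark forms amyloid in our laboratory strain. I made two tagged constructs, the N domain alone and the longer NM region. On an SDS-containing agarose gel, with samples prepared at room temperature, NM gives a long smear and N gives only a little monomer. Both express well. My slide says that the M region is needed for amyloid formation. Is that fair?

**Best answer:** The customary test looks for an unheated smear that boils down to monomer, but it can miss very resistant amyloids from unfamiliar domains. These may dissolve only partly at 100 °C, and some never enter the gel without heating. Your N construct could be one, whatever NM does.

Make fresh, lightly cleared lysates of each. Once they are in sample buffer (1% SDS and 50 mM DTT final), boil half of each for about 7 minutes and keep half at room temperature. Run the pairs together and transfer the whole gel, including the wells. Add a soluble protein and a familiar heat-sensitive prion, whose collapse will show that the heating worked.

Call a construct positive if either of its lanes smears. Should N smear only after boiling, that points to heat-resistant amyloid without M, and your slide needs changing. Should it give just monomer both times, say that none was detected in this strain at this expression level.

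Boiling-dependent entry has little documentation, so back up such a result with thioflavin T staining and hexanediol treatment of cells.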